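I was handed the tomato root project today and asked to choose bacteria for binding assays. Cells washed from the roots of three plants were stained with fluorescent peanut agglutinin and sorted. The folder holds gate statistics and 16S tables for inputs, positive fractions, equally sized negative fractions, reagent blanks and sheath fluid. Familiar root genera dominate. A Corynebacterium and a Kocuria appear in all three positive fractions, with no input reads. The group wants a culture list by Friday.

Ordinarily I would drop everything missing from the inputs, but that could throw away the binders I am meant to find. Sorting can raise a scarce organism above the detection limit. Even if these two came off somebody's fingers, they may have entered the gate by binding lectin. I need two lists.

First, I will score variants found in all three inputs and above 0.1% in at least two. For each plant, I multiply the proportion of positive events by the variant's share of the positive fraction, then divide by its input share. I will rank the means and check that they do not follow input abundance.

Second, I will list variants that recur in positive fractions without input reads, starting with those two. They get no score, because it would only reflect my choice of pseudocount. Keeping them is the decision most likely to change what we find.

Third, I will demote any that reach similar levels in the blanks or negative fractions. Reagent DNA would also recur across plants, so this list depends on clean blanks. Being typical of skin is no reason for demotion by itself.

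Fourth, we will culture from both lists, matching sequence variants because members of a genus can differ. Where a variant fits several species, we will test each.

Fifth, we will run flow cytometry at the sorting concentration and across a titration, with unstained controls and antibody-only controls if we use a detection antibody. Staining must fall with competing galactose, or I will call it nonspecific. With a C-type lectin, I would also require inhibition by 10 mM EGTA.

I cannot promise a hit rate, since the evidence is thin. A negative will be inconclusive, as glycans vary with strain and growth conditions. I will describe second-list successes as binders detected only after sorting, and seek qPCR evidence from the original washes before calling them root residents.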